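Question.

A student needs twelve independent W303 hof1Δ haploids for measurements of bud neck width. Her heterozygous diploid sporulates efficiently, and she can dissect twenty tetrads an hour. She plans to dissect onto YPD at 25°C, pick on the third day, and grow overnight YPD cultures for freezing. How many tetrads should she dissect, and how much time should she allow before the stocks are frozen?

Model answer. A shortage of asci is the usual threat to such a timetable, but this diploid sporulates well. The weaker point is that any estimate multiplies the number of mutant spores by their chance of survival, and that chance has been entrusted to temperature alone. A fragile strain may tolerate a given temperature on one medium and die at it on another. When survival is nil, increasing the sample achieves nothing.

Six tetrads contain twelve mutant spores on paper. However, W303 hof1Δ spores are inviable on YPD at 25°C, for reasons not understood, so she could dissect all day and collect only wild types. Even established mutants grow extremely slowly in that medium, so the overnight cultures are unrealistic too.

She should change the medium before setting the numbers. Most of these spores grow at 25°C on synthetic complete plates with 20 g glucose per litre and all the W303 supplements: adenine, histidine, leucine, tryptophan and uracil. Twenty tetrads dissected directly onto nonselective plates supply forty mutant spores, which leaves a comfortable margin for an hour's work. She should reserve four to seven days for colonies, judging by their growth, and several more for scoring and cultures, making about two weeks a sensible booking. Patches, marker tests and freezer cultures must all stay on synthetic medium at 25°C. She should promptly freeze twelve typically small segregants, passing over unusually vigorous ones, which may have adapted or gained suppressors.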